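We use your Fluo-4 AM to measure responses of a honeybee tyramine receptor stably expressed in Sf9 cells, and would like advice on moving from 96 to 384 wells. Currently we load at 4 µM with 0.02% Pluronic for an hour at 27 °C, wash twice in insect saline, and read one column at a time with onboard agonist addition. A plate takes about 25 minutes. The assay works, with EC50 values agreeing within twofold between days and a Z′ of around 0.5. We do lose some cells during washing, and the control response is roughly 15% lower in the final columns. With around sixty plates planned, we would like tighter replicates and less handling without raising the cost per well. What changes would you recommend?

The most useful change would be a no-wash protocol, which removes both the cell loss and most of the handling.

Start with 15,000 to 20,000 cells in 20 µl per well in black, clear-bottom plates. Once they attach, add 20 µl of 2X dye in insect saline, giving 2 µM Fluo-4 AM, 0.02% Pluronic and 2.5 mM probenecid. Load for an hour at 27 °C, then add 10 µl of 5X agonist in the reader, dispensing gently. Compared with a 100 µl load, that uses a fifth of the dye.

Your 15% decline most likely reflects dye export while wells wait, which probenecid should reduce. Timing still matters, as 24 columns could take 50 minutes, or twice that with eight tips. Stagger dye addition to match the read order, shorten each read to just beyond the peak, and normalise to controls in every column.

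Before committing, run one plate comparing two cell densities, 2 and 4 µM dye, and wells with and without probenecid. Follow with a uniformity plate, looking for Z′ of at least 0.5, and confirm your usual tyramine EC50 using fresh agonist.

If the medium raises background or blunts responses, plate directly in saline on the day. Alternatively, load in bulk suspension, wash once and dispense. A quencher-based kit also lowers background, but check its cost and effect on your pharmacology.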